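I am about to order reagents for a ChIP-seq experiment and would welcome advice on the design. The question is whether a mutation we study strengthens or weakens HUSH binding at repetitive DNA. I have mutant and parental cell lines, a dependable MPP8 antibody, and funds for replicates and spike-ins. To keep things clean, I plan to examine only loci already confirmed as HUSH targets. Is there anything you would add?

Add TASOR ChIP-seq in both lines, ideally using an endogenous tag because the antibodies are unreliable. MPP8 also sits on chromatin outside HUSH, especially at LTR elements occupied by TRIM28. Confirmed targets can host both forms, so your design could show stronger binding where the complex has actually weakened. TASOR is the subunit that identifies HUSH.

Map TRIM28 as well. In the parental line, label each peak as TASOR plus MPP8 or MPP8 only, and keep the latter as controls. Divide the peaks by TRIM28 status, H3K9me3 and repeat family, with LINE-1s and LTRs in separate groups. For each group, compute normalized log2(mutant/parental) for both proteins and let TASOR answer your question.

Less TASOR with more MPP8 means that HUSH has been lost while independent MPP8 binding has grown. Expect MPP8-only sites carrying TRIM28 to gain too in that case. This behavior is documented only in mouse embryonic stem cells, so check it in yours by comparing the two ratios. Where they agree and TRIM28 is absent, MPP8 can stand in for HUSH.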